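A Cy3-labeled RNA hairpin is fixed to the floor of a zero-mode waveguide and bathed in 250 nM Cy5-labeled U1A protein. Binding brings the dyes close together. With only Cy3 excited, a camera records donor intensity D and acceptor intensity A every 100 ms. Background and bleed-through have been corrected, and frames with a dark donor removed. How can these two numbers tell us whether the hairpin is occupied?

The natural first choice is thresholding A/(A + D). But surface-stuck protein adds a wandering acceptor signal S, so an empty hairpin with donor intensity D0 reads S/(S + D0), mimicking binding.

Only energy transfer also lowers the donor. Therefore (D − D0)² is near zero during sticking and large during binding. Multiplying by A requires both signs together:

**M = A × (D − D0)².**

Estimate D0 as that molecule's upper donor plateau median. Doubling brightness multiplies M by eight, so set one threshold per trace, between baseline and anticorrelated events, and count frames above it as occupied.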